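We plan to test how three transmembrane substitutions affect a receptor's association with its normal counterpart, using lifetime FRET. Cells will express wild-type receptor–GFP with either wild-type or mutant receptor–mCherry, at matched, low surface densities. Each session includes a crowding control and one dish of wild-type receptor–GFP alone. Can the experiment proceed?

Several comparisons rest on a single fixed reference. When an imposed assumption is false, the fitted quantity compensates, as when a model with discrete generations overestimates how often a strongly beneficial variant arises in continuous culture. In FRET, a distant mutation in the donor-tagged protein can shift its unquenched lifetime enough to mimic or hide association, so each donor variant needs its own baseline.

That requires the donor construct to differ between samples. Here all three substitutions sit on the mCherry partner, and the reference dish contains the very donor used throughout.

Proceed as planned. Take τD from that session's donor-only dish and τDA from each pairing, both amplitude-weighted, and compare E = 1 − τDA/τD with the crowding control.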